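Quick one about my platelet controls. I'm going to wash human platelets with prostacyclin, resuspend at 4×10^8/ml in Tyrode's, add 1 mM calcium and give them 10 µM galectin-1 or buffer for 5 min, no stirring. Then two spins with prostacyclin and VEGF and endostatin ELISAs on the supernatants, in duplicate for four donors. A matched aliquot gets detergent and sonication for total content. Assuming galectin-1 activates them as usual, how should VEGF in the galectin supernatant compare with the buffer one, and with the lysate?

VEGF should be clearly higher in the galectin-1 supernatant than in the buffer one, and lower than in the lysate. The expected order is buffer, then galectin-1, then total content.

Platelets store VEGF in their alpha granules, and activation releases that ready-made pool. The buffer sample should contain only a low background from handling and spontaneous release. The lysate includes both what can be secreted and what stays in or bound to the platelets, so it sets the ceiling. Even strong activation generally leaves some behind.

The one thing I paused over was whether five minutes without stirring is enough. Alpha granule secretion starts within seconds and is largely complete within a few minutes of a strong stimulus, and 10 µM galectin-1 is a substantial dose. Stirring mainly provides the collisions needed for aggregation, and a soluble agonist can trigger secretion without it. For timing to erase the difference from buffer, release would have to have barely started at five minutes, which doesn't fit platelets that are activating normally. A longer or stirred incubation might raise the fraction released somewhat, but it wouldn't change the order, so I'd keep your conditions.

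The prostacyclin used in washing is short-lived at physiological pH, and the dose added for the final spins comes after stimulation. It helps stop centrifugation from causing further release, which keeps the buffer value low.

For each donor, average the duplicates and correct the lysate for any dilution by detergent, so that all three values refer to the same number of platelets. Then express induced release as 100 × (galectin − buffer)/lysate, and treat endostatin the same way against its own total. Donors can differ considerably in absolute VEGF content, so plot the four as paired values. You should see the same ranking in each.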